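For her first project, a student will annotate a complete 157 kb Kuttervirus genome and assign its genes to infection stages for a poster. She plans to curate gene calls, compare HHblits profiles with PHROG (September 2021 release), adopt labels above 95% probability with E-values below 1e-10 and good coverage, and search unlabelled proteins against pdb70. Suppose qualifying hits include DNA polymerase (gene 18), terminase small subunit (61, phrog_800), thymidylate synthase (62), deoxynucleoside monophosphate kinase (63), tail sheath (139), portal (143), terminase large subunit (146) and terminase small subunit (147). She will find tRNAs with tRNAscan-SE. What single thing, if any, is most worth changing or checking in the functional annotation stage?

The thresholds are strict enough that chance matches do not worry me much, and the coverage requirement limits labels borrowed from a single shared domain. An older PHROG release will mostly cost her some annotations. But the scores only establish that a protein belongs to a family. Transferring the label also requires that the family was named correctly, and those names often descend from earlier automated annotations.

I can test that against her list. Tail sheath, portal and the two terminase subunits at 139 to 147 form a sensible structural and packaging region. Gene 147 sits beside the large subunit, just where I would expect the small one. Gene 61 claims the same job far away, next to two nucleotide metabolism genes. A second small subunit is possible, but a misnamed family is the simpler explanation, and a stricter E-value would not expose it.

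The neighbours suggest an alternative. As I recall, Kuttervirus and its relatives carry modified thymidines derived from hydroxymethyluracil, so gene 62 may really be a dUMP hydroxymethylase, with 63 phosphorylating its product. Gene 61 could belong to that pathway, although this is a guess from context. Refining the name of 62 would leave it in the same infection stage. Getting 61 wrong, however, would put a probable DNA metabolism gene among the late packaging genes on her poster. Her workflow would never catch this, because only unlabelled proteins go to pdb70.

The phrog_800 label on gene 61 is likely to be wrong, and it is the one thing I would check. She should search that protein against pdb70 despite its qualifying hit and read the result alongside its neighbours. Unless that independently supports a terminase, she should keep 147 as the small subunit and give 61 whatever function the search supports, or leave it unassigned.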